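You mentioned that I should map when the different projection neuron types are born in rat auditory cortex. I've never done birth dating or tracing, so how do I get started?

Start with a small pilot that combines one EdU pulse during pregnancy with retrograde tracing in the offspring. EdU marks when a neuron was born, and the tracer shows where it projects. Get animal approval underway first, and ask someone who does stereotaxic surgery to train you.

1. Set up timed pregnancies, and define the sperm-positive morning as E0.5. Begin with one litter around E15.5, when deep-layer neurons are being born, then expand to daily or alternate-day pulses in separate dams from about E13.5 to E20.5.
2. Give each dam a single intraperitoneal dose of EdU, about 25 to 50 mg/kg, at a consistent time of day.
3. Practice targeting with dye in cadavers. Adult atlas coordinates need adjusting for young rats, so tracing at around eight weeks is easier for a beginner.
4. Inject 200 to 300 nl of 0.5% fluorescent cholera toxin B over five minutes, and wait another five to ten before withdrawing. Contralateral auditory cortex labels callosal neurons, ipsilateral inferior colliculus labels mainly layer 5 corticocollicular neurons, and the medial geniculate labels layer 6 corticothalamic neurons plus some in layer 5. Start with the colliculus, which is large and accessible, then add a second target in another color.
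5. After about a week, perfuse with 4% PFA and cut 40 to 50 µm sections. Check the injection sites, then detect EdU with a click kit in a spare channel and add DAPI.
6. For each birth date, count the fraction of traced neurons that are strongly EdU positive, using a fixed threshold, since faint cells have probably divided again. Aim for three litters per date, because littermates share one pulse. Leave tracer-negative cells unassigned, since subcortical injections can miss the earliest-born neurons and calling those intratelencephalic could reverse the apparent birth order.

If you later need the broader intratelencephalic class, try filling the corpus callosum itself in pups, before transient axons are pruned. That works at about P5 in mouse somatosensory cortex, but for rat auditory cortex you'd need to pilot the timing and check that it barely overlaps with a subcortical tracer.

BrdU is a cheaper alternative for dosing rats, but its acid treatment can weaken tracer fluorescence. Fluoro-Gold is a robust choice if you need only one tracer.

Before any surgery, stain one pilot pup for EdU. That confirms the pulse worked before you invest two months in its littermates.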